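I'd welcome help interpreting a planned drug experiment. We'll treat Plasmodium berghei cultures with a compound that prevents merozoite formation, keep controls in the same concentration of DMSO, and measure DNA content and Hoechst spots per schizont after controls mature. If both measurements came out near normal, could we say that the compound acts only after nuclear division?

Most reviewers would ask about solvent effects, which your matched DMSO handles.

My concern is that you would certify a complete event from partial evidence, and cells that get only partway can supply that evidence too. Ethidium uptake misleads in this way when taken as proof of a large membrane pore, since some cells admit it yet exclude bigger dyes.

Your measurements establish replication and segregation, both of which happen within an intact envelope. You could end up hunting a segmentation target for a drug that stops nuclear division.

So you couldn't say that yet, because several Hoechst foci may belong to one undivided nucleus. Count Giemsa nuclei separately in 100 schizonts per condition, in three experiments, and compare the fraction above ten with controls for each stain. Normal values in both would suggest a segmentation defect, whereas low Giemsa counts would implicate the final division. Image the envelope before asserting either.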